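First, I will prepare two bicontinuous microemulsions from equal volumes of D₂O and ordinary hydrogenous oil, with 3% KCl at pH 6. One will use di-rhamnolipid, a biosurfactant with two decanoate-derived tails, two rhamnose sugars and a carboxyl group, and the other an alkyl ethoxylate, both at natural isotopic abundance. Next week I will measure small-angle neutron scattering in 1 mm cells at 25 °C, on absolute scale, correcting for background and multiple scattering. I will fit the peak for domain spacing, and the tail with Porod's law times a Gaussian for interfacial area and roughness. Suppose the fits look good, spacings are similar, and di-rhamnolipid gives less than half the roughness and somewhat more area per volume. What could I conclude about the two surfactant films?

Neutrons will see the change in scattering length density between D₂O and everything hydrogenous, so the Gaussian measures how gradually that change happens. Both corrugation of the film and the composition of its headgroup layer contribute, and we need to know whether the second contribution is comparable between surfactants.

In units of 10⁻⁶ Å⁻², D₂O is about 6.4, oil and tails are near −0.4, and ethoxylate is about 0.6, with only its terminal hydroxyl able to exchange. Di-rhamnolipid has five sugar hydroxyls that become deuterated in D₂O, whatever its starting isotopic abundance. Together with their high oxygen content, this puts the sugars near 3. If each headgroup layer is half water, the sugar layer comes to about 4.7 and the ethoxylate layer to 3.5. Neither matches the solvent. Flexible ethoxylate chains may fade smoothly into water, but could two bulky sugars make a separate shelf in the profile? Our formula allows only one step, so it would have to absorb any scattering from that shelf into its width and amplitude, and the amplitude sets the area.

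These rough contrasts cannot predict the sign of the error. What the limited experimental evidence on sugar surfactants suggests is that their tails tend to carry surplus intensity, so convincing fits return too little roughness and too much area. Blaming the headgroups is plausible but unproven. Geometry offers a check, because bicontinuous structures with equal oil and water volumes and similar spacings should have similar areas, roughly 3.5 divided by the spacing.

We should therefore base the comparison on the peaks, which reliably show similar domain sizes, and label both tail parameters as apparent, checking each area against that geometric estimate. Fitting bias could well explain both differences, so we should claim neither a sharper interface nor more of it for di-rhamnolipid without contrast variation.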